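How can an accurate measurement give the wrong amount?

Peptide aggregates formed in excess metal salt can be analysed for metal by X-ray scattering. Treating every ion as bound to peptide can give far too many ions per molecule, probably because the aggregates harbour salt as well.

Nitrite is used to follow bacteria that break down benzene with nitrate. Yet in heavily diluted communities it can rise while benzene is untouched, probably as neighbouring microbes feed on additives in the medium. Each measurement covers more than the quantity that it is named for.

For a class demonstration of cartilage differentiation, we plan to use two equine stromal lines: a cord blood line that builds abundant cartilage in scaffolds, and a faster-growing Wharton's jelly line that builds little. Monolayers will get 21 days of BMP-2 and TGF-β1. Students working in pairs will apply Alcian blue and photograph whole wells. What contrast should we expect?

A whole-well photograph merges everything that takes up colour. Wherever contributions merge, a sample with little of the target can still give a large signal.

- The overall blue matches total metal or total nitrite.
- Deposited matrix matches bound metal or benzene-driven nitrite.
- Blue within cells matches the suspected salt or additive-driven nitrite.

The analogy cannot supply the size of that last contribution, but in poor equine lines it can rival the matrix staining of good ones. Expect possibly little contrast, which would lead students to call both lines chondrogenic.

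The informative difference should be in location, so have students record that before intensity. Stain at pH 1 and let them examine coded wells at 20×, switching to phase contrast for cell outlines. The good line should show blue across the spaces between cells, and the poor one mainly blue cell bodies. Preview the plates, since origin guarantees nothing, and allow only extracellular blue to be recorded as matrix.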